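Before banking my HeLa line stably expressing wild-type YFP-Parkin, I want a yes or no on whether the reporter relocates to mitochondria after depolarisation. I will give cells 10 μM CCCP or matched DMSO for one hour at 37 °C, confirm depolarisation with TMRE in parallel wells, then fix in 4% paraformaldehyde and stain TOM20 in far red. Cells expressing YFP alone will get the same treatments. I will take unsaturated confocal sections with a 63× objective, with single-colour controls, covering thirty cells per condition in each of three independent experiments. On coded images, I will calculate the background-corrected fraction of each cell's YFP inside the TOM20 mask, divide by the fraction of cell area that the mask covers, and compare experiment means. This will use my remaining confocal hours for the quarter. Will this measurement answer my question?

My ratio should sit near one if YFP is spread evenly through the cell and rise well above that if it gathers on mitochondria. Wild-type Parkin normally moves conspicuously within an hour of 10 μM CCCP in HeLa cells, which have the PINK1 needed to recruit it. I am therefore looking for a large effect, and TMRE will tell me whether a negative result merely reflects failed depolarisation.

The mask depends on TOM20, which Parkin itself marks for degradation. Could the mitochondria that recruit best disappear from my mask, leaving their YFP scored as cytoplasmic? After many hours that would be a serious problem. At one hour, though, I expect enough TOM20 to remain to outline them, and wholesale removal of mitochondria takes much longer. Some dimming might trim the enrichment, but it is very unlikely to erase it. The treatment is also too brief for much cell loss, so I should not be imaging an unusual set of survivors.

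CCCP will fragment the mitochondria and may draw them towards the nucleus, changing the area they cover. Dividing by mask area handles most of that, and the YFP-only cells will reveal any apparent enrichment caused by shape alone. Parkin's relative exclusion from the nucleus could lift the baseline above one, but my DMSO comparison shares that offset. YFP is sensitive to pH, yet I am measuring fixed cells in a common mounting medium and taking a ratio within each cell. Far-red detection and single-colour controls leave little room for bleed-through.

Thirty coded cells per condition in three experiments, compared as experiment means, should comfortably resolve a change this large even if some cells fail to respond. Another marker or a time course would consume scarce confocal hours with little chance of altering a yes or no.

I am confident that the measurement will answer my question, and I will run it as planned. If CCCP consistently raises enrichment for YFP-Parkin without a comparable rise for YFP alone, I will bank the line.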